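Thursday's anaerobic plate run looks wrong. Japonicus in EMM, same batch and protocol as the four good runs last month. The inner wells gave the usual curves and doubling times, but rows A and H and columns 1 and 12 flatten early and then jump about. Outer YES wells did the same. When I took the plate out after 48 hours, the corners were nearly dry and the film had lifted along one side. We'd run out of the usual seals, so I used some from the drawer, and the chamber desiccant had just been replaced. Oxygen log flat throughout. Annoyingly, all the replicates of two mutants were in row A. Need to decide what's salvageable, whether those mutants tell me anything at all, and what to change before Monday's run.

This is evaporation, most likely from the substitute seal lifting, made worse by fresh desiccant. The same edge pattern in YES, normal inner wells and flat oxygen log all argue against a biological cause.

Keep the inner 60 wells, provided their volumes and blanks look normal, checking especially beside the lifted side. Exclude the whole perimeter.

The two mutants need repeating, because genotype is completely confounded with position. A clear early rise shows that they can grow under these conditions, but I wouldn't report rates or yields, or read the plateau as a defect.

For Monday:

1. Get the usual seals, or borrow an optically clear film rated for long incubations. Press it onto a dry rim with a roller.
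2. Fill the perimeter with 200 µL of sterile water and use only the inner wells.
3. Scatter each strain's replicates across rows and columns, with wild type and blanks among them.
4. Leave the desiccant in, since the chamber needs it, but keep it away from the reader.
5. If time allows, run a water-filled plate over the weekend and weigh it before and after. Aim for under about 5% loss, with no visibly low corners.

If no seal holds, use a lid taped around the edge, or grow those two mutants and wild type in tubes and read them by hand.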